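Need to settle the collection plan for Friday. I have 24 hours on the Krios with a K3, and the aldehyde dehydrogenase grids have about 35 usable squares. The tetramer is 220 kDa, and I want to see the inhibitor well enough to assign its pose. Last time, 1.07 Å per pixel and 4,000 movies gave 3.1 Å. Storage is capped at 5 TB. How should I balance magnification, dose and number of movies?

I'd collect at about 0.83 Å per pixel with a total dose of 50 e/Å², aiming for 7,000 to 8,000 movies. A confident pose usually needs around 2.5 Å. You weren't limited by Nyquist last time, but finer pixels improve detector performance at that resolution. Each movie covers only 60% as much area, so you need about 6,700 to match your previous particle count.

- Use about 15 e/pixel/s without CDS, giving a 2.3 second exposure, split into 40 frames.
- Set defocus from 0.6 to 1.8 µm underfocus, with a 20 eV slit if you have a filter.
- Use beam image shift, with two or three shots per hole if they fit. Allowing three hours for setup, 350 to 400 movies per hour meets the target.
- Save compressed TIFFs at the physical pixel size, without gain normalization, and keep the gain reference. At roughly 0.5 GB each, 8,000 movies take 4 TB. Check the first hundred files, since super-resolution output could break your cap.

Collect the thinnest squares with intact particles first, as ice quality may matter more than magnification. Run live processing and drop squares whose CTF fits are mostly worse than 4 Å. Check the 2D classes after about 500 movies, and if one view dominates, collect a portion at 20 to 30 degrees of tilt.

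Stay at 1.07 Å if particles are sparse or throughput is below about 300 movies per hour, because the larger field will then serve you better. A ResLog plot from the old data helps here: if resolution was still climbing steeply, favor particle count.

Refine in D2, assuming the usual tetramer, with CTF refinement by image shift group and particle polishing. If the inhibitor density is weak despite good side chains, try symmetry expansion and focused classification to separate occupied sites from empty ones.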